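A protein biochemist would naturally assume that a mild detergent barely changes a melting point. Yet a scaffolded receptor-binding domain melts at a much lower temperature than expected in buffer containing CHAPS, probably because detergent clings to the oily interior as it becomes exposed. A warm storage test can then start with partly unfolded protein.

An enzymologist might place similar trust in DMSO. RNase P, which cuts RNA, withstands lots of this solvent with a simple substrate and ample salt. With a more natural substrate and fewer ions it falters, possibly because folding is more precarious. In both cases, a bulk additive seems to push a marginally stable system over the edge.

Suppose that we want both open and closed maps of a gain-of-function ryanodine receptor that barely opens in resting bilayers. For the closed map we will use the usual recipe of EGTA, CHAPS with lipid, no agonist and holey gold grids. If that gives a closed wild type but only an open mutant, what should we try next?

You might reach for more chelator, reasoning that wild type clears everything else. But wild type resembles the tolerant enzyme assay, and our mutant the precarious one. Both sit in abundant detergent. For this receptor the push is towards opening, and chasing calcium would leave that push in place.

The preparation itself can open a sensitized mutant, probably through CHAPS. Check for sensitization in bilayers with 2 mM ATP at 40 nM free calcium, where the mutant should outrank wild type. Then pilot calcium-free calmodulin with both proteins. The evidence is thin, but it may give you a closed mutant minority of about a fifth, even while opening some wild type. Keep detergent, buffer, grids and processing identical, and interpret the fractions only within that matched pair.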